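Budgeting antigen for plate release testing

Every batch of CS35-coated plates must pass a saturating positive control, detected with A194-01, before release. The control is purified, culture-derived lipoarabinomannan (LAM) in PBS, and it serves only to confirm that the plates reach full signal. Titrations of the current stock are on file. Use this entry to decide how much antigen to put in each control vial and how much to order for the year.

1. Budget for deacylated LAM. Expect to need roughly eight- to tenfold less than native curves suggest, probably because esters conceal arabinan epitopes.
2. Add an equal volume of 0.5 N NaOH at 37 °C. Timing is not established, so choose the shortest of 30, 60 and 120 minutes that works fully.
3. Neutralize with equimolar acid and desalt. Prepare a native comparator with premixed reagents, and match recovered carbohydrate to correct for losses.
4. Use wells coated with 10 µg/mL CS35 and blocked with 1% BSA, because LAM lacking its fatty acids coats bare plastic poorly.
5. Titrate both twofold from 12.5 ng/mL, covering plateau to baseline. Incubate for 90 minutes at room temperature, then apply 250 ng/mL biotinylated A194-01 and streptavidin-HRP.
6. Confirm the gain as native EC50 divided by treated EC50, since support is limited to this pair in buffer. If it is absent, check recovery.
7. Fill vials using the lowest reliably saturating concentration. Order that concentration × well volume × annual wells ÷ fractional recovery, plus a pipetting allowance.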